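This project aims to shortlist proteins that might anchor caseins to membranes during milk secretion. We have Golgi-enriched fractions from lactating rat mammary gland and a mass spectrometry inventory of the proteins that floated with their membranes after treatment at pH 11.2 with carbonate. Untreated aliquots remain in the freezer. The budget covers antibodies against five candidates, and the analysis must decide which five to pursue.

Ranking will wait until the inventory has been retested. Carbonate leaves a minor share of luminal protein in casein-rich preparations, and some floats, so ordinary cargo could take places on our shortlist. Adding saponin, DTT and 1 M KCl does not cure this.

We will therefore open the organelles under conditions that break up casein micelles. Each 100 µg sample will spend 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20, 0.1% saponin and protease inhibitors. Membranes will be pelleted (110,000 g, one hour), washed, and floated from 60% sucrose through 40% and 10% layers (35,000 g, 15 hours).

Only preparations with floating calnexin, essentially complete release of protein disulfide isomerase and no detectable floating β-casein will proceed to mass spectrometry. Some αs1-casein should remain.

Candidates will be ranked by reproducible retention relative to input. The buffer's advantage is qualitative and unvalidated for other cargo, so we will also examine each candidate in the supernatant. Retention alone will not prove anchoring.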